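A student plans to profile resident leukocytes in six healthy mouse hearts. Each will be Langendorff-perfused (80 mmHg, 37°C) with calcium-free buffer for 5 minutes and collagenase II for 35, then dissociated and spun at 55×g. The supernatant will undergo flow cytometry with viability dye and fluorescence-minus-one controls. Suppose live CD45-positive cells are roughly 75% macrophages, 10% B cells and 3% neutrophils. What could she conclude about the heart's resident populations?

Let's follow the heart through the procedure and ask what could make those percentages misleading. We might first worry about blood, which would supply B cells and neutrophils. But at roughly 2 mL per minute, forty minutes of perfusion sends about 80 mL through vessels holding only tens of microlitres. The calcium-free buffer also loosens selectin-mediated attachment. For blood to overturn the picture, it would have to supply much of the sample, yet it contains essentially no mature macrophages, and we have 75%. Free blood is therefore a minor contributor in a heart that blanches evenly. Some B cells and neutrophils can cling inside capillaries, however, so we can't assign their location from this experiment.

Next, we ask what the collagenase does besides digesting collagen. Crude type II contains other proteases that can trim surface markers, and fluorescence-minus-one controls won't reveal that. CD45 and the usual macrophage and B-cell markers generally survive well enough for gating, while sensitive ones such as CD4 and CD62L deserve more care. Warm digestion also changes activation state, but it can't turn monocytes into mature macrophages in 35 minutes.

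Finally, we consider selective loss to the tubes and pellet. At 55×g, the large myocytes sediment much faster than leukocytes, so a brief spin leaves most leukocytes suspended. Macrophages are the likeliest to stick to plastic or tissue fragments, which would make their measured share somewhat low. That would only strengthen the main finding.

She can therefore conclude that macrophages are the dominant resident leukocytes of the healthy mouse heart, making up about three quarters of recovered live leukocytes, with a smaller B-cell population and few neutrophils. We would call those last two groups heart-associated. If she wants to claim that they lie outside the vessels, she should label with intravenous anti-CD45 shortly before harvest.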